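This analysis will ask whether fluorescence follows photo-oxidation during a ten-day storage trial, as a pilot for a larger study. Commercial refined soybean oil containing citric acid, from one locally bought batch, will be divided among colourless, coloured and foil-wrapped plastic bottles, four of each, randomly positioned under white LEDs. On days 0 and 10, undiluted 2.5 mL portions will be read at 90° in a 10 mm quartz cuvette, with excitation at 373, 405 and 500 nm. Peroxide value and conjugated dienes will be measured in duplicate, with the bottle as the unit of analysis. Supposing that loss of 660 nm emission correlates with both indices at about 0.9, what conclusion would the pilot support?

Emission near 660 nm most plausibly comes from residual chlorophyll derivatives, which sensitize singlet oxygen formation and bleach under light. A rough content of 0.02 to 0.1 mg/kg is about 0.1 µM or less, whereas a peroxide rise of 5 meq/kg is about 2 mM. Each pigment molecule can turn over many times, so fluorescence loss and oxidation are linked through absorbed light, with no fixed stoichiometry.

This batch might contain atypical amounts of pigment. However, all bottles share the same starting oil, so that would alter the signal size and slope without creating the correlation. It limits transfer to other batches, which is a question for the larger study.

Undiluted oil could also attenuate the excitation. The pigment contributes an absorbance of only about 0.01 or less, and although other constituents absorb more at 373 nm, pale refined oil should be nearly transparent at 500 nm. Agreement across excitations would make this explanation unlikely.

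Finally, pigment or oxygen could run out. Dissolved oxygen supplies roughly 1 mM, supplemented by headspace and permeation, so either might plateau within ten days. Severe saturation would tend to weaken the relationship, however, and a correlation of 0.9 shows that useful contrast survived.

The pilot would therefore support loss of 660 nm emission as a promising indirect marker of photo-oxidation in this oil under these conditions, and would justify the larger study. Much of the correlation may reflect separation among the three packaging groups, so further batches and intermediate days are needed before it becomes a quantitative calibration.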